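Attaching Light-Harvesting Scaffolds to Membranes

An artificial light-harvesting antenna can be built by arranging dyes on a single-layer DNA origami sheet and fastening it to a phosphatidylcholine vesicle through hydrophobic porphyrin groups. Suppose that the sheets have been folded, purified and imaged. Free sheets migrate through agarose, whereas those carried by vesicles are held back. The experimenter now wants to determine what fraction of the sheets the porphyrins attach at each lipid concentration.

The customary choice is to keep 10–15 mM magnesium in every solution to protect the origami. Unfortunately, magnesium also bridges DNA to lipid headgroups, so sheets may be retained regardless of their anchors. Supplementing the incubation with NaCl is no guarantee against this. In the wells, sodium disperses and the sample encounters magnesium again. The remedy is to omit magnesium from the sample, vesicles, gel and running buffer alike.

1. Prerinse a 100 kDa centrifugal filter. Wash the sheets five times with 400 µL of 50 mM HEPES, 500 mM NaCl, pH 7.6, spinning for about two minutes at 1,500 × g each time. Mere dilution can leave millimolar magnesium.
2. Inspect folding by atomic force or electron microscopy. If the sheets deteriorate, raise the NaCl before trying the minimum protective magnesium, and recheck anchor-free binding after each change.
3. Prepare vesicles in the wash buffer.
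4. Combine 2–5 nM sheets with 0, 10, 25, 50, 250 and 500 µM lipid. Include porphyrin-free sheets at 0 and 500 µM. Allow an hour at room temperature, or longer if binding is still rising.
5. Cast and run 1.5% agarose in 20 mM Tris, 10 mM acetic acid, 0.5 mM EDTA, pH 8.3. Apply about 65 V for 90 minutes in an ice-water bath.
6. Measure the free band with lipid (I) and without lipid (I₀). The bound fraction is 1 − I/I₀.

Support for this procedure is qualitative and comes from DOPC/DOPE membranes, and findings differ among laboratories. Validate it by confirming that porphyrin-free sheets do not shift and that anchored sheets form a defined band that shifts increasingly with lipid. To gauge the artifact, repeat the control with 10 mM MgCl₂ in the sample, gel and tank. A valid shift establishes association only, and does not show insertion.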